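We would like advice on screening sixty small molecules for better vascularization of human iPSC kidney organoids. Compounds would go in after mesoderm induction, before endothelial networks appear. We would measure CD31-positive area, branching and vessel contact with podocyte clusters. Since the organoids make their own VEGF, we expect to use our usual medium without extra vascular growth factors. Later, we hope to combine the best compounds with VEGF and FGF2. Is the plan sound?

You would select compounds without added VEGF and FGF2, then use them with those factors present. That switch can change what a compound does. In fibrin spheroids from at least one human pluripotent line, untreated networks end up similar either way, but 8Br-cAMP produces endothelial sheets with supplements, which basal cultures miss. DAPT prevents vessels with supplements and only thins and shortens them without. Kidney organoids are a different system, so find out early whether their responses also depend on the medium.

1. Keep your kidney induction protocol. At dosing, divide each batch between your usual medium and the same medium with the factors. The fibrin amounts, 50 ng/ml VEGF plus 20 ng/ml FGF2, are a starting point. Check that nephron structures still develop.
2. Confirm that vehicle organoids form endothelial networks in both. If the unsupplemented ones do not, try the lowest supplementation that supports networks as the second condition.
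3. Pilot several of your compounds alongside 20 µM DAPT, 100 µM 8Br-cAMP and 250 nM LDN-193189. Use both media, at least three separate cultures per condition, and two differentiations, with identical feeding schedules.
4. Image as networks emerge and at the endpoint. Measure area, branch count, branch length, diameter and podocyte contact. Score sheets and rounded cells separately, since more CD31 area need not mean more vessels.
5. Calculate each effect against vehicle in the same medium, so that compounds get no credit for what the factors do.
6. Keep both media if any effect differs between them across both differentiations. If clear effects occur and all match, one medium is reasonable for similar compounds. A pilot in which nothing acts cannot justify cutting back.

Two media double the cultures and have not been shown to outperform one titrated growth factor dose, but they directly cover your intended use. Budget for all sixty compounds in both.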